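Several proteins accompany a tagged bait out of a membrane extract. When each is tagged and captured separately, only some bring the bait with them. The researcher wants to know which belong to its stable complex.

Recovery requires both binding and successful capture, so genuine subunits can precipitate in only one direction. Native gels bypass capture, so let reproducible co-migration lead, supported by specific precipitation either way. Blots also contain antibody background, so compare untagged cells, where anti-HA alone may mimic a large complex. Co-migration in turn requires surviving extraction, and detergent can strip one subunit while sparing the rest. If a band is missing, therefore, titrate detergent down before retagging, excluding or declaring mere association. Evidence across labs is mixed, so test this reasoning on your complex's known subunits.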